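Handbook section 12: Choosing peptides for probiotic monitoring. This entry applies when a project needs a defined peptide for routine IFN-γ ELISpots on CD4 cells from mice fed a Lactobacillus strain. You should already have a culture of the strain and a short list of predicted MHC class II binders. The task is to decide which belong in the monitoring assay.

1. Immunize each group with one peptide in adjuvant, keeping adjuvant-only controls. This expands cells that whole-bacterium priming can leave too rare to count.
2. On day 12, recall CD4 cells on irradiated naive splenocytes with peptide, whole killed bacteria or medium, separately. The bacterial wells test natural processing.
3. Subtract medium counts and keep candidates that beat controls in both recalls. Peptide recall alone shows only immunogenicity.
4. Compare fed and unfed mice before adopting a peptide. This design has little testing across species, and passing does not show that feeding primes these cells.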